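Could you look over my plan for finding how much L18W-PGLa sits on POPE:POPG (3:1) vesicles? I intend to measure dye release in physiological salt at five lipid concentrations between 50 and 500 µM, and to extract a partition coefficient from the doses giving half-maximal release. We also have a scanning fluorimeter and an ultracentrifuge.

Fitting dose against lipid is the natural start, but here it gives coefficients up to roughly eightfold above tryptophan's. Steps beyond binding, surface peptide that looks free, and unequal concentration ranges are all candidate reasons, with no front-runner.

At two or three identical compositions, compare both methods with the free peptide left after pelleting the vesicles, including a lipid-free recovery control. For spectra, fit free and bound bands. Free peptide is a buffer standard's concentration times the sample-to-standard free-band amplitude ratio.

The spectral coefficient rises and falls with both concentrations, so use spectra throughout your range, deferring to pelleting where they conflict.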